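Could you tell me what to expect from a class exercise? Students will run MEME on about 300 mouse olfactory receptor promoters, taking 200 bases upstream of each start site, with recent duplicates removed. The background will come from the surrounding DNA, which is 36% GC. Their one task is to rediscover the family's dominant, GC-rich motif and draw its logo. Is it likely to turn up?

Shared ancestry is the usual worry in a gene family, but removing recent duplicates deals with the near-identical copies that would swamp the search.

Your plan does resemble a risky one, since it judges patterns against a strongly skewed reference. That hides a signal when the signal leans the same way as the reference, because chance then seems to explain most of its occurrences. In these very promoters, a local background can make MEME overlook real, AT-rich homeodomain sites.

Your students' target leans the other way. A GC-rich word is expected only rarely in DNA of 36% GC, so its repeated appearance stands out. The resemblance between motif and background that causes the trouble is absent.

Expect them to find it. Keep the local background and the 200-base windows, run the search once, and have them draw the logo from the aligned sites.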